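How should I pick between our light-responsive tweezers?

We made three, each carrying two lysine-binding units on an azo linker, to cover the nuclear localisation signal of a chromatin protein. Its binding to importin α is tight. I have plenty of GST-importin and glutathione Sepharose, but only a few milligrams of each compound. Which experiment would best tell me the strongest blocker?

The natural first choice is a competition pull-down, but your compounds may coat the Sepharose, letting a less sticky one beat better inhibitors. Buy a Cy5-tagged signal peptide and measure anisotropy instead. Incubate 50 nM peptide with 20 µM of each soluble tweezer before any importin is present, since chasing off bound importin can fail. Add increasing importin from a stock containing identical peptide and tweezer concentrations until the signal plateaus. Fit apparent KD values and divide by the value without tweezer. Pick the biggest ratio that replicates, allowing for fitting uncertainty.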